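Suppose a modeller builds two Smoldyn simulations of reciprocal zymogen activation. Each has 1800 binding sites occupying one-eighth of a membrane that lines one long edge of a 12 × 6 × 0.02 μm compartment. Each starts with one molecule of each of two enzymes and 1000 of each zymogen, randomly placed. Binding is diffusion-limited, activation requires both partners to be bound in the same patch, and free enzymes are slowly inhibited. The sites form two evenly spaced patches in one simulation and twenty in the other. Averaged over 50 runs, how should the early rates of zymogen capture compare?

Your patches total 1.5 μm of the 12 μm edge, so you are comparing two 0.75 μm patches at 6 μm spacing with twenty 0.075 μm patches at 0.6 μm spacing. With diffusion-limited binding, a large patch depletes its own neighbourhood and its sites compete for the same molecules. Scattered patches draw on more of the compartment.

The main thing I would question is the thinness of the box. At 0.02 μm deep it is effectively two-dimensional, so capture depends only logarithmically on patch size, and the three-dimensional square-root rule does not apply. Could that erase the advantage? A partly absorbing edge behaves like a fully absorbing one set back by an extra distance, which at one-eighth coverage is about half the patch spacing. That is roughly 3 μm for two patches and 0.3 μm for twenty. Early on, molecules arrive from only a micrometre or so away, so the difference matters a good deal. The geometry sets the size of the advantage and makes it level off with further subdivision, but it leaves the direction intact.

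Saturation could also blur the comparison, since 2000 zymogens compete for 1800 sites and a small patch holds only 90. However, each small patch also serves a proportionally smaller territory, so filling matters only once a substantial share of all the zymogen has bound. It should not govern the early rate.

You should expect faster early capture with twenty patches, by roughly two- to threefold. The rates will be similar for the very first instants, when only molecules already beside the equal total patch area can bind, and will separate as depletion zones form. Fifty runs should resolve this easily. Enzyme output need not follow the same ranking, because it also depends on the rare enzymes sharing a patch with their substrates.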